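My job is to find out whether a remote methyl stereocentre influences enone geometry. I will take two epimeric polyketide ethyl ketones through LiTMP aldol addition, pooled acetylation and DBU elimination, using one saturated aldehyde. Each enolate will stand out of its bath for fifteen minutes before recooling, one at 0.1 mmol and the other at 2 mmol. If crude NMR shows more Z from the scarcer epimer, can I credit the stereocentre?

Selective loss of one alkene on the final column is the usual objection, but I will be measuring before that column.

What bothers me more is attributing a final ratio to structure when it comes through an intermediate mixture that I have not controlled. If the components of that mixture favour different products, any handling that changes their balance can pass for a property of the substrate.

At equal concentration, my small solution will warm faster than my large one. The enolates will thus reach different temperatures, probably giving different blends of aldol diastereomers with different elimination preferences. The smaller run could give more Z merely by getting warmer, and I would report remote stereocontrol that does not exist.

I could not credit the stereocentre from this design. Enolization temperature alone can move such ketones from excellent E selectivity, at −50 °C, to around 3:1, above −30 °C. The explanation is tentative, but I cannot expect recooling or DBU to cancel the difference.

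I will run both epimers at 0.1 mmol and 0.05 M, each with a thermocouple in the solution. Both will get 2 equivalents of LiTMP for 30 minutes at −78 °C, then 20 minutes at −50 °C, before returning to −78 °C for the aldehyde. I will repeat any run that overshoots, and compare β-vinyl integrals only between enones whose enolates had matching temperature records.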